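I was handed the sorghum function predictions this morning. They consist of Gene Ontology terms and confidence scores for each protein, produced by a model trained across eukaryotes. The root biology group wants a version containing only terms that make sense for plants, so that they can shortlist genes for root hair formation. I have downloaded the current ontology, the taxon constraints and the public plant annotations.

These labels come from a shared vocabulary partly defined around animals. Epidermis development has been barred from plants, yet its descendant, epidermal cell fate specification, is curated for root genes. If I cut forbidden branches, I lose what the group wants.

I will therefore pool experimental terms from all green plants, add plant-only terms and include their ancestors. I will read the evidence for each constraint conflict and keep real plant processes. Predictions left outside will become tentative annotations to their most specific allowed ancestors along every upward path.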